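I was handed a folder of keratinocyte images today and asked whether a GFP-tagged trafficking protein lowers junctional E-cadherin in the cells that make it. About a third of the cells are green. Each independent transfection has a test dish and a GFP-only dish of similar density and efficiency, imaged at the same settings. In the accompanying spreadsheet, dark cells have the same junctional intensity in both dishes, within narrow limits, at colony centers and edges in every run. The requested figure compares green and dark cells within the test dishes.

I need to decide whether the dark cells are a fair reference. They would not be if the expressing cells had altered them through shared junctions, matrix or medium. If neighbors lost more E-cadherin than the green cells did, for example, a protein that weakens junctions would seem to strengthen them. I would then have to measure everything against separate control dishes.

The spreadsheet settles this. Dark cells beside the test protein match dark cells beside GFP alone, on the very measurement I need and at both positions. The agreement is tight and repeats across runs, so I am not leaning on a noisy failure to find a difference. I can make the figure as requested.

These are my steps.

1. I will fix one GFP threshold and classify the cells before viewing E-cadherin.
2. I will label cells as central or peripheral, since position in a colony can affect junctions.
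3. I will measure background-subtracted E-cadherin along junctions with a constant line width. Borders between a green and a dark cell get their own category because both cells contribute signal.
4. Within each field and position, I will subtract the mean for junctions between dark cells from the mean for junctions between green cells.
5. I will average those differences within each transfection, keeping centers and edges apart.
6. I will plot one point per transfection at each position, with the mean and confidence interval. A value below zero will mean less junctional E-cadherin in expressing cells.

The legend will say that dark cells matched those in GFP-only dishes, so readers can see why I used them. The images already in the folder are enough for this job.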